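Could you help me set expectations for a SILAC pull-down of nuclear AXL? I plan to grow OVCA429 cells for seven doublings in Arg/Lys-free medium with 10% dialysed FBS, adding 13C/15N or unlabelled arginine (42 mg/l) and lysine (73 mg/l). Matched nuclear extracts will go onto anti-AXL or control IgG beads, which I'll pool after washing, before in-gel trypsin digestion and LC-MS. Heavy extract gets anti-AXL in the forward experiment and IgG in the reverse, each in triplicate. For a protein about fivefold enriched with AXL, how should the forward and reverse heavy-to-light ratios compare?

Swapping the labels should invert the ratio, so I begin with 5 forward and 0.2 reverse, then ask what could pull those apart.

Incomplete labelling is my first thought, since residual light protein from the heavy culture counts towards the wrong channel. Seven doublings leave at most about 0.8% of the original protein, less with turnover, and dialysed serum supplies little free light amino acid. At 99% incorporation, the forward ratio is 4.95/1.05, or about 4.7, and the reverse is 0.99/5.01, still about 0.2. Incorporation would have to fall to roughly 90% to drag the forward ratio down to 3, which is unlikely here.

I also consider conversion of heavy arginine to proline, which diverts heavy signal from proline-containing peptides and lowers H/L in both orientations. If it cost a protein 10% of its heavy signal, I would get roughly 4.5 and 0.18. Your fairly low arginine concentration limits conversion, and proline-free peptides are unaffected, so it is unlikely to obscure fivefold enrichment.

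Finally, partners could exchange between heavy and light complexes and flatten both ratios towards 1. That needs the extracts to be mixed during binding, whereas you pool only after washing.

I therefore expect approximately reciprocal ratios: H/L near 5 in the forward experiment, perhaps slightly below, and near 0.2 in the reverse. That is about +2.3 and −2.3 on a log2 scale, with background binders near zero in both.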